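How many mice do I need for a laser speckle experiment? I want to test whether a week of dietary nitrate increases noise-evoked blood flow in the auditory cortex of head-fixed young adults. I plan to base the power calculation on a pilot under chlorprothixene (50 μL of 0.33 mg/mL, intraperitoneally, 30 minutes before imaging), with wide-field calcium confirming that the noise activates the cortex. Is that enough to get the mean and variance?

Evoked flow depends heavily on arterioles dilating, and that injection severely weakens sound-evoked dilation while sparing the wide-field calcium response. Your pilot could pass its check and still give a misleading mean and variance.

Run it awake if you want the effect of diet on normal coupling. If that is impractical, use about 1% isoflurane, allowing for larger, later and broader dilation. The loss under chlorprothixene has been illustrated in example recordings but not sized, and reports from different labs conflict. So first measure resting diameter and dilation in the same arterioles of a few mice, awake and under each drug, on separate days.

Why would a sedative do this? The cause is unknown. Blockade of alpha-1 adrenergic receptors on vascular smooth muscle is one guess, but reduced firing or arousal, or changed blood pressure or resting diameter, could also account for it.

You needn't settle that to proceed. Choose awake imaging, or a drug that leaves dilation intact in your vessels, and calculate your sample size from a pilot in that state.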